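Potassium iodide is given to Arabidopsis buds to clear hydrogen peroxide and show what petal cells do without it. After repeated doses, however, the superoxide signal rises, for reasons unknown. A change in cell shape then has two possible authors.

My other reading concerned calcium waves in the mouse renal pelvis, which funnels urine from the kidney. One L-type channel blocker, isradipine, abolishes detectable waves, whereas nicardipine barely affects them. The stronger result may partly reflect block of T-type channels. What links these cases is doubt over whether just one thing changed.

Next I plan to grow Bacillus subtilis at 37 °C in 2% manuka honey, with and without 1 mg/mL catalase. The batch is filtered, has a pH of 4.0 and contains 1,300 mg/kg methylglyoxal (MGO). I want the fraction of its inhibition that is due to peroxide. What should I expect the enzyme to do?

Again a supposedly selective tool meets two agents with one readout, so the response may belong to either. Catalase stands where iodide and isradipine stood, with MGO as the neighbour. The analogies can't give me a direction, since one neighbour rises and the other is suppressed. It is a particular fact about catalase that it often weakens MGO inhibition, by an unsettled route. I therefore expect somewhat earlier growth even if the honey makes no peroxide, and could wrongly credit peroxide with that gain.

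I will include artificial honey with 1,300 mg/kg MGO, also at 2%, with and without catalase. Final densities will probably look alike, so I will compare lag delays over 24 hours. Only rescue that exceeds the artificial honey's, beyond replicate error, will count as evidence for peroxide.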